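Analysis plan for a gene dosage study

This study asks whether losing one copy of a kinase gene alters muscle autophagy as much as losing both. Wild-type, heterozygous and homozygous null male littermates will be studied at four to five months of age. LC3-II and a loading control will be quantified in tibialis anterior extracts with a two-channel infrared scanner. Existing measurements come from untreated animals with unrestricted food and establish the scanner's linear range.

The main cohort will begin only after a pilot tests whether colchicine increases LC3-II in fed wild types. An increase is typical but not universal across laboratories. Without it, three similar responses could be mistaken for no gene dosage effect. Untreated levels cannot substitute, because they confound synthesis with degradation.

Animals will receive vehicle or 0.4 mg/kg colchicine intraperitoneally at hours 0 and 24, with collection at hour 48. Escalation is prohibited because 0.6 mg/kg can cause death.

Clear accumulation will trigger a fed-only design of six groups, sized from pilot variance. Otherwise, we will record basal flux as unresolved and add six groups fasted during treatment. We will also add these if induced flux becomes an objective. Fasting will require explicit ethical approval, free water and a closely monitored pilot identifying the minimum duration that gives accumulation.

Every membrane will carry all genotypes. For each genotype and diet, flux will equal mean normalized LC3-II under colchicine minus that under vehicle. We will test the genotype-by-colchicine interaction within each diet, then contrast heterozygous and null flux. Fasted contrasts will support conclusions about induced flux only.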